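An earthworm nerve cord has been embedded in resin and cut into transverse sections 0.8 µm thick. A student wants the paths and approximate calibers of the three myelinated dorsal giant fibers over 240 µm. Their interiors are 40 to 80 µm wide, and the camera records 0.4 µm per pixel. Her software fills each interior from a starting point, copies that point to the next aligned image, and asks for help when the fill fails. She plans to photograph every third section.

**1. When does leaving out sections make this kind of tracing more laborious?**

It does so when many axons have inner diameters below about 4 µm. Their interiors span few pixels, so slight wandering, shape change or misalignment puts the copied point outside them. Failures per image then rise faster than the image count falls, and tracing every section needs fewer corrections overall.

**2. Does that apply to these fibers?**

It does not. The narrowest interior is 40 µm, or 100 pixels, across. Irregularities that would dislodge a point from a tiny axon leave a central point well inside a giant fiber. The cord also contains fine fibers, but she is not following them.

**3. How should she proceed?**

She should photograph every third section as planned, giving about 100 images at 2.4 µm intervals instead of 300. She then aligns the grayscale images, starts a fill near each fiber's center, and converts the areas to diameters with d = 2√(area/π). As with any tracing, she finishes by inspecting for path jumps and abrupt area changes.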